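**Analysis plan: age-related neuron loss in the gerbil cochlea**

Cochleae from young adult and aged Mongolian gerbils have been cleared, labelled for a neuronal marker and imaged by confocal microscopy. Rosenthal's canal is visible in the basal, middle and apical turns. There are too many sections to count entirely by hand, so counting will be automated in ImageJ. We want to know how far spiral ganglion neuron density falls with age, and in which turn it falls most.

The usual practice is to match ITCN's width and minimum distance to the cells and accept the output, but this overlooks the detection threshold. Of the plug-in's two versions, the one distributed on the official ImageJ website reportedly has its threshold fixed at 0.0. In guinea pig material, that can inflate counts by more than half.

We will therefore install the UC Santa Barbara version, verify that the threshold is adjustable, and start at 0.1. Size settings will follow our gerbil cells and pixel dimensions. We will analyse about five mid-modiolar sections per turn, expressing density as 10,000 × count / area in µm².

Guinea pig counts made at 0.0 can be multiplied by about 0.63 for a whole-cochlea estimate. We will not borrow this factor, since its basis is slender and our species and stain differ. Instead, an observer blind to age and software output will count a subset of the same outlines from both age groups. For each turn, the manual total divided by the automated total will be our correction factor. We will publish these factors with the plug-in's source and threshold.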